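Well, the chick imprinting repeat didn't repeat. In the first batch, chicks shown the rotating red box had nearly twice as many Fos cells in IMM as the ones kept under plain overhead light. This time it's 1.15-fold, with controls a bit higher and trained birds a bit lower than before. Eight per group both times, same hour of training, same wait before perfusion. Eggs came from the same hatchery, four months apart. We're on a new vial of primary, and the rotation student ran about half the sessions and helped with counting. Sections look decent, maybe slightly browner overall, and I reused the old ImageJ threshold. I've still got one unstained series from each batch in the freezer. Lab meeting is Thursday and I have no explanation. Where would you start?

My best bet is staining plus the old threshold. Darker background can add false cells in controls, while a weaker vial or merged objects can lose real ones in trained birds. I'd check in this order.

1. Today, have one person hand count coded IMM images from both batches, using identical boundaries. If the effect returns, it's the threshold or the counter, so subtract background and recalibrate against those counts.

2. Start both spare series now in one run, with the same primary and DAB timing. If batch one loses its effect, suspect the staining and titrate the new vial. If both show it, the second staining run was at fault. If the discrepancy persists, look to the birds or fixation.

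3. Meanwhile, plot each chick by who trained and counted it, alongside any approach or preference scores. Poor imprinting would lower trained counts, and extra handling or visual stimulation would raise controls. Either calls for a tighter shared protocol.

If nothing turns up, the first estimate may simply have been high, which happens easily with eight per group. Test the batch by treatment interaction before calling it a failed replication, and size any third batch on the pooled effect.

For Thursday, the individual points, both confidence intervals and the blind recount are plenty.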